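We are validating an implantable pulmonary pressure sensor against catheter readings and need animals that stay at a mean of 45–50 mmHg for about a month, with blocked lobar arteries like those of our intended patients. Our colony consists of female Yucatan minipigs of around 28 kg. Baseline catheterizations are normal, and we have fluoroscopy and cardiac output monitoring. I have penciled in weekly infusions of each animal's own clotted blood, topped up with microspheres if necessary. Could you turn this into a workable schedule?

I would replace both materials with long silk strands. Pigs dissolve their own clot, and microspheres settle in peripheral vessels, so mean pulmonary artery pressure (mPAP) would probably stay below 40 mmHg. Adding short silk pieces is unlikely to help enough. Length matters most, because long strands lodge in the main and lobar arteries, probably by tangling, and become lasting, fibrin-coated plugs. They need no clot, beads or drugs to help them.

1. For each session, cut thirty 15 cm strands of sterile size 0 silk. You will probably use 15–30.
2. Ventilate the anesthetized animal with room air at normocapnia, so that changes in vascular tone do not bias your readings.
3. Advance a long 6 Fr sheath into one pulmonary artery. Exchange its valve for a Y-connector and pass a thin catheter to record pressure during delivery.
4. Put one strand in a 10 mL syringe of saline, flush hard, and repeat. Allow about an hour.
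5. Treat the left side in week one, the right in week two and the left in week three. On the right, inject beyond the early cranial lobe branch, leaving it open for diverted blood.
6. End those sessions when mPAP exceeds 40, 45 and 50 mmHg, respectively. Finish earlier if cardiac output falls, mean systemic pressure goes below 60 mmHg, or angiography shows complete occlusion.
7. Recatheterize four weeks after the final session, looking for mPAP near 50 mmHg. Verify central plugs by angiography and eventually at necropsy. If pressure disappoints, locate the silk before adding anything.

The evidence is thin and comes from young males at one center, so pilot this in your female minipigs before committing sensors. Budget for deaths from acute right ventricular failure even with the stopping rules. Silk also provokes foreign-body inflammation, which could confound any assessment of tissue reaction to your implant.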